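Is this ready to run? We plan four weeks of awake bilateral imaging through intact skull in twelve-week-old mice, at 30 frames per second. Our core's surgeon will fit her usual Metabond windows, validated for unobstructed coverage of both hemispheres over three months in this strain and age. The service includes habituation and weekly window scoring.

**Best answer:** A self-setting layer over the whole field is worth a pause. When a material hardens before its flaws can be removed, they become permanent, and in bilateral imaging each blind spot also costs you its mirror comparison. That is the argument for UV-cured NOA61, which lets you clear bubbles before curing.

However, this only matters if the technique leaves flaws behind, and labs differ on that. Experienced groups report months of use from Metabond. The thing to check is local performance, and your validation covers the same surgeon, animals and field for longer than you need. Go ahead with her Metabond windows, reading the weekly scores as you normally would.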